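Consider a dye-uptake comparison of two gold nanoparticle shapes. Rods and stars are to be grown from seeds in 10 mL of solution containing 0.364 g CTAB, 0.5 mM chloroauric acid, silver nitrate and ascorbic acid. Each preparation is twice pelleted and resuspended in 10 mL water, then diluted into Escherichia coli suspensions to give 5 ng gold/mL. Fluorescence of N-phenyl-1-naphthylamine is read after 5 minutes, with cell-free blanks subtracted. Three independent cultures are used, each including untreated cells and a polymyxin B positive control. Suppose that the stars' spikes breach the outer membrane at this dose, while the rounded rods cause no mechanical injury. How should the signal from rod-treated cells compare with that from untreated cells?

The detail that stands out is the CTAB. This cationic surfactant coats the particles and can itself disrupt the outer membrane, letting N-phenyl-1-naphthylamine (NPN) enter and fluoresce. If enough were carried over, the rods could raise the signal without causing any mechanical injury. That would take roughly micromolar concentrations or more, so we need to estimate how much reaches the cells.

The growth solution contains 1 mmol of CTAB in 10 mL, or 0.1 M. Its 0.5 mM gold corresponds to about 100 µg/mL, so, assuming good recovery, reaching 5 ng/mL requires a dilution of roughly 20,000-fold. If each spin leaves a generous 0.5 mL of liquid behind, the two washes lower the CTAB 400-fold, to about 250 µM. The final dilution brings this to roughly 13 nM. Even if half the gold were lost during washing, the figure would only double.

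CTAB bound to the particles survives washing better, but there is very little surface to carry it. The assay contains only about 25 nM gold atoms, most of them buried inside particles, and a surfactant bilayer would add roughly a few nanomolar CTAB. Free and bound surfactant together are therefore around a hundredfold or more below the concentrations expected to permeabilise E. coli, and should have no measurable effect in five minutes.

**The rod-treated cells should give essentially the same low fluorescence as the untreated cells**, within the variation among the three cultures. Their outer membranes remain intact and continue to exclude NPN. The stars, which by assumption breach that barrier, should give a higher signal, as should the polymyxin B control.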